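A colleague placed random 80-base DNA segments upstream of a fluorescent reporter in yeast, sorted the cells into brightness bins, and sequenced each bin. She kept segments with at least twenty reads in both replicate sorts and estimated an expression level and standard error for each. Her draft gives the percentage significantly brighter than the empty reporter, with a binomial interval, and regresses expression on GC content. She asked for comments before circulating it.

Both calculations assume that every segment was drawn independently, and that needs checking. Copying errors and uneven library construction can leave groups of segments differing by a base or two. Because these are real molecules in the shared stock, they can pass the read filter in both sorts. Such a family can occupy a fifth of a dataset. A bright one would inflate the percentage, a dim one would depress it, and either would make the interval too tight. It could also create the GC trend by itself.

Compute all pairwise Hamming distances, using edit distance if lengths vary. With equal base frequencies, unrelated segments differ at about 60 of 80 positions, so relatives will stand out in a histogram. Cluster by single linkage at a cutoff where membership is stable, and tabulate family sizes.

Then choose each family's segment with the smallest standard error, regardless of brightness. Recalculate the percentage, interval and regression from those representatives, and report both segment and family totals. If every cluster contains one segment, the original counting stands.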